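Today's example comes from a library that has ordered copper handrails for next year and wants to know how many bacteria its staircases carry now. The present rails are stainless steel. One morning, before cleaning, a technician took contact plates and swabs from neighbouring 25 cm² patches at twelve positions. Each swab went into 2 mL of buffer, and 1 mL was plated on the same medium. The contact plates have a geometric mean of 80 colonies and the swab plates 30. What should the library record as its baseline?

Before doing the arithmetic, ask what the cells were sitting on. When bacteria have been lying on bare copper, contact plates can give a hundred to a thousand times more colonies than swabs. The likely explanation is that copper injures cells, which then recover on gel but do not survive being rubbed off and shaken into liquid. In that case, ordinary recovery figures are no guide.

These rails, however, are stainless steel. The copper has only been ordered, and it has injured nothing. We expect modest collection differences, and we can work the numbers in the usual way.

First, correct for the volume plated. The technician plated half the buffer, so 30 colonies represent 60 colony-forming units per swab. The contact plates need no volume correction.

Second, divide by the area. Sixty over 25 gives 2.4 colony-forming units per square centimetre by swab. Eighty over 25 gives 3.2 by contact plate.

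Third, compare the methods. The ratio is 80 over 60, or about 1.3, which is a gap of roughly 0.12 on the log10 scale. That is easily explained by cells staying on the rail or in the swab tip. Had the gap been large on steel, we would have checked the swabbing technique and the elution.

Fourth, describe the variation. Take the log10 density at each of the twelve positions and calculate a standard deviation for each method, because some stretches of rail are touched far more than others.

Finally, write down both baselines, each with its method, sampling time, medium and incubation conditions. The library has about two to three recoverable colony-forming units per square centimetre before cleaning. No further correction or extra experiment is needed, and either method will serve for routine monitoring of these rails.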